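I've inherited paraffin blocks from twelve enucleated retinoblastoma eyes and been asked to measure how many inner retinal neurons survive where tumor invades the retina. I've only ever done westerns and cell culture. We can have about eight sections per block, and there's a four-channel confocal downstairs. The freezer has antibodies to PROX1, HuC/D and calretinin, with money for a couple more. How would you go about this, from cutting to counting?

I'd count marker-positive neurons per millimeter of retina, comparing invaded, bordering and uninvolved regions within each eye. Spend your money on CRX to identify tumor and Ki67 to flag cycling cells. The tumor's cone-like cells may express PROX1 and HuC/D and pass for surviving neurons, so CRX belongs on every counting section. CRX also labels photoreceptors and some bipolar cells, so use morphology too. Choose paraffin-validated antibodies with different host species within each panel.

Ask a histology core for eight serial 4 to 5 micron sections on charged slides. Stain one with H&E and have a pathologist mark the invasion. Use two for HuC/D, CRX and Ki67, two for PROX1, calretinin and CRX, one for a no-primary control, and keep two spare. DAPI takes the fourth channel. HuC/D labels mainly ganglion and amacrine cells, calretinin subsets of these, and PROX1 horizontal cells plus some amacrine and bipolar cells. Practice on spare tissue first, checking in solid tumor that CRX labels the cells reliably and how often each neuronal marker does too.

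Bake for an hour at 60°C, dewax in xylene and rehydrate through graded ethanol. Heat in pH 6 citrate at 95°C for 20 minutes, trying pH 9 Tris-EDTA if staining is weak. Cool, block for an hour in 5% donkey serum with 0.1% Triton, and apply primaries overnight at 4°C, starting at the datasheet dilution. Wash, add cross-adsorbed donkey secondaries at 1:500 with DAPI for an hour, wash again and mount in antifade. Never let sections dry. Put your weakest marker in far red, where autofluorescence is lowest. If background remains overwhelming, switch to chromogenic double staining with CRX.

Tile at 20x with sequential channels and fixed settings, adding 40x z-stacks where cells are crowded so you can match each signal to its own nucleus. In QuPath, sample three to five evenly spaced 250 micron lengths per region, counting marker-positive, CRX-negative cells with a visible nucleus. Tally marker-positive cells with CRX or Ki67 separately as possible tumor. Avoid percentages of DAPI, because tumor nuclei inflate the denominator. Have a colleague recount a coded subset, and run paired comparisons with each eye as one replicate. Record prior treatment and retinal detachment, and if uninvolved retina won't stain, suspect fixation before scoring neurons as lost.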